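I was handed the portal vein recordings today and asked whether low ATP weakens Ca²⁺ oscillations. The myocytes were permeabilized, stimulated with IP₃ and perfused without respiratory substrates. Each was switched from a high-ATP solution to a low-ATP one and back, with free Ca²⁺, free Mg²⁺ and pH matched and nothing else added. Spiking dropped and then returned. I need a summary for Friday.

Could something else be posing as ATP loss? That would worry me with oligomycin, which can suppress oscillations by raising reactive oxygen species in respiring mitochondria. Reports on that are mixed, so I would check with a mitochondrial antioxidant and an oxidant measurement. Here, though, ATP was set directly by the bath, and nobody blocked the synthase. I have no reason to add those controls. I will calculate 1 − low/high for spike frequency, average within animals, show the recovery, and report that lowering ATP inhibits oscillations in this preparation.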